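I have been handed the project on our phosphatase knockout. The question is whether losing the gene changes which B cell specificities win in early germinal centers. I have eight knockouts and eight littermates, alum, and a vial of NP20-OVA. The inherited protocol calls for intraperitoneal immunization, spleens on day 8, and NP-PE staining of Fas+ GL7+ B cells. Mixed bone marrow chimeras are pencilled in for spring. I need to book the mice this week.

Twenty NP per OVA is a lot. At that avidity, NP binders will swamp OVA binders even in controls, so stronger dominance would have nowhere to show. Chimeras won't rescue this, since they ask whether mutant cells beat wild-type cells.

I need lighter conjugates first. I'll couple NP-OSu to OVA at 1:1, 5:1 and 10:1, dialyze, and estimate loading as (A430/4230)/(A280/30590). About 3 should favor OVA and about 9 should favor NP. Those values are nominal, so I'll pilot each batch in wild-type mice and pick two with opposite winners and clearly measurable losers.

Both genotypes then get each conjugate, which means booking more mice. On day 8, I'll stain parallel tubes with NP-PE and OVA tetramer and calculate dominant over subdominant frequency per mouse, also recording both frequencies, their sum and germinal center size.

If the phosphatase restrains dominance, knockouts should lean further toward OVA with one conjugate and toward NP with the other. This design rests on one gene at day 8, so I want that reversal before believing anything.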